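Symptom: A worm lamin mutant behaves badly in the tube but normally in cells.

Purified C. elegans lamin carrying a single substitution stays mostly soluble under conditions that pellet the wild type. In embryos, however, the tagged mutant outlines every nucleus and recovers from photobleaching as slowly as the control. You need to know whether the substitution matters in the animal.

Possible cause: Farnesylation tethers lamin to the envelope, which can produce both a sharp outline and slow recovery despite weak polymerization. Support comes from one fly mutant, so test the explanation in worms.

Remedy: Block farnesylation in both wild type and mutant by replacing the CaaX cysteine with serine. Repeat imaging and bleaching with all four constructs, matching stage, expression and compartment. If the untethered mutant is more mobile or cytoplasmic than untethered wild type, the tether probably concealed a defect. Until then, report only that the farnesylated proteins looked alike.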